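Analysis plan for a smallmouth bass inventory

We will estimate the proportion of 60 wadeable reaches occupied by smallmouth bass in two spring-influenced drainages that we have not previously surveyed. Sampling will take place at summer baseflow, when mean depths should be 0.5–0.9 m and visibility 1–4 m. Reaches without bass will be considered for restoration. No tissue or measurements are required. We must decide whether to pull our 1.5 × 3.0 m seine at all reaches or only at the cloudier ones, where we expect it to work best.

In streams of this type, a small seine detects fish less often at murkier sites, and overall it typically detects smallmouth bass only a third to half as often as snorkeling does. Seining everywhere would put more occupied reaches on the restoration list, while seining only cloudy reaches would concentrate the net where it performs worst. Snorkeling also declines with clarity, but may remain ahead to about 1 m visibility. Because evidence at that limit is thin, we will check it locally.

Horizontal Secchi visibility will be measured at every visit. Reaches above 1 m will be snorkeled, and any at or below 1 m, or too shallow to snorkel, will be sampled by capture.

Each reach will be 150 m long and visited twice during the season, between 0800 and 1800 hours. One observer, or two in wide channels, will proceed upstream at about 2 m per minute through all wadeable habitat. Water too shallow for a mask will be walked slowly and scanned. We will log depth, velocity and temperature.

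Twelve reaches likely to contain bass will receive both methods on both visits, with the order alternated. Several will have visibility of 1–1.5 m, and some sightings will be verified by capture. We will note young bass separately, since the methods can find them about equally often in some regions.

We will fit an occupancy model with detection depending on drainage, method, clarity, depth, depth squared, velocity and temperature, allowing habitat effects to vary by method. Methods will be compared at equal clarity. A bass found by either method establishes presence, and reaches with no detections will be reported with their estimated probability of being occupied.

We therefore adopt snorkeling as the primary method. We will raise the visibility cutoff if it wins only in clearer water, and continue seining if the net wins or finds bass that observers miss.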